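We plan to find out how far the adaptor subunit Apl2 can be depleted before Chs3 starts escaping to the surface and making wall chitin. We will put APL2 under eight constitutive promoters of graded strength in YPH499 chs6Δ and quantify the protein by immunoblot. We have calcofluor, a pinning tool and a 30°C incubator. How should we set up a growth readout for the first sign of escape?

You are looking for the onset of an effect, where it is smallest. Conditions designed to display a full response often leave a partial one at background. CORVET, a complex that links membranes, illustrates this: it seems inactive on vesicles made for a less demanding relative, but works once the lipid recipe meets its needs.

For you, the borrowed recipe would be YPD with 50 µg/mL calcofluor. It detects complete loss of Apl2 but can hide modest chitin gains. I suspect that your intermediate strains would look resistant, making Apl2 seem more dispensable than it is.

Use synthetic complete medium at that same dose. Cells reportedly make more chitin there, whereas raising YPD to 100 µg/mL can inhibit trafficking mutants that make no extra. Sterilise the agar in 900 mL, cool, and add 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, before the dye, which otherwise precipitates. Pin tenfold dilutions with and without dye. Check that chs6Δ apl6Δ, a weak suppressor, is inhibited and chs6Δ apl1Δ is spared. Finally, measure chitin in the strains on either side of the apparent onset.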